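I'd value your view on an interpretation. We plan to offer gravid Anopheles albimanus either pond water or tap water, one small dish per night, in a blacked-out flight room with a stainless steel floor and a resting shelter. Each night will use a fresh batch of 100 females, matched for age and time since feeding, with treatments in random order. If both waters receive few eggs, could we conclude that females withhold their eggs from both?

One would normally worry that females had emptied themselves on earlier nights, but fresh batches rule that out. I am more interested in the assumption that the dish is the only option. A test with one offered site becomes a choice test if the arena itself resembles that site, and the arena has an enormous advantage in area. An empty collector then can't distinguish refusal from failure to find it.

Your unintended option is the steel. In large dark cages, Anopheles gambiae often lays on reflective flooring, probably because it gives the impression of water. I can only suspect the same of An. albimanus, but if it holds, you would call both waters unacceptable and infer egg retention in females that had laid freely.

Before the experiment, try the measure used for An. gambiae, which is to keep the dish near the shelter with a faint lamp aimed at it through the dark hours. Using water that your colony readily accepts, alternate nights with and without the lamp. Count eggs in the dish and in precleaned floor patches, scaling the patches to the room, and dissect some females for retained eggs. Floor eggs would show that low dish counts can't be read as withholding. If lighting raises the proportion in the dish, and your question doesn't require true darkness, use the dimmest effective setting all night, identically for both waters.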